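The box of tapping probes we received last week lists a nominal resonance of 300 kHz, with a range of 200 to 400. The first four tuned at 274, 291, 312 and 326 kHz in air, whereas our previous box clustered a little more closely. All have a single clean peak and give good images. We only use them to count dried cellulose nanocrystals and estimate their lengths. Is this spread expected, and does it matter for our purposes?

Yes, that spread is expected, and it won't matter for counting nanocrystals or estimating their lengths. All four probes are within 9% of nominal and comfortably inside the specified range. A single clean peak and good images are the checks that count.

Resonance frequency scales with cantilever thickness, so on a lever about 4 µm thick, differences of a few hundred nanometres explain what you see. Your previous box probably came from a more uniform part of a wafer. Just tune each probe as you mount it and use your usual amplitude and setpoint.

The probe property that does affect your measurements is tip sharpness, which the resonance frequency doesn't tell you. A worn or contaminated tip makes crystals look longer and wider, and can merge close neighbours into one object. Apparent width is a handy warning sign, because it changes proportionally much more than length. If widths creep up during a session, or every crystal shows the same doubled outline, change the probe. Otherwise, carry on using the box as you did the last one.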